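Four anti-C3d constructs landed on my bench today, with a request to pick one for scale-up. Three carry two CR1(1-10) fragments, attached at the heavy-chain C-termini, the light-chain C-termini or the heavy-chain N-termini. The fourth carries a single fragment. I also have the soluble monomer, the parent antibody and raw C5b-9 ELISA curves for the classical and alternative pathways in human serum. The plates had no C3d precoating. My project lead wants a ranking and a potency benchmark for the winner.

The alternative-pathway wells accumulate clustered C3b during the assay, whether or not anyone precoats them. Two tethered CR1 units can probably bridge those molecules, so even ruling out a targeting benefit would not let me assume additivity. Classical convertases are built on C4b and seem to gain much less. A universal twofold benchmark would undersell a good construct three- to sixfold in the alternative assay.

First I will express everything in moles of intact protein and confirm that each construct shared a plate and serum treatment with the monomer. Curves missing a plateau get repeated over a wider range. Then I will tabulate R = IC50(monomer)/IC50(construct) in two columns, one per pathway, with R/2 as the per-unit gain for the bivalent designs.

Geometry comes next. I expect the heavy-chain C-terminal design to lead, with R around 6 to 12 in the alternative column and two in the classical. The N-terminal design will probably trail, especially in the classical column.

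If the favorite wins, its starting windows will be 4 to 15 and 1 to 3, respectively. Those are my allowance for noise, since the expected range describes a protein family and says nothing about batch scatter. Once verified lots have independent runs, I will switch to mean log R plus or minus three standard deviations.

Before demoting anything, I will read across both columns. A bivalent design with an alternative R of only 1 to 3 needs checking for clipping. Low values in both could mean inactive protein or an overstated concentration. Excessive values send me to look for aggregates, concentration errors or degraded monomer.

Finally, I will confirm the order by hemolysis. Bridging is only an inference, so I will compare the single-fragment construct with an untargeted bivalent Fc fusion. The parent antibody should be inactive, and C3d binding needs its own assay. A new linker, regulator, serum species or multivalent reference would mean remeasuring my benchmarks.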